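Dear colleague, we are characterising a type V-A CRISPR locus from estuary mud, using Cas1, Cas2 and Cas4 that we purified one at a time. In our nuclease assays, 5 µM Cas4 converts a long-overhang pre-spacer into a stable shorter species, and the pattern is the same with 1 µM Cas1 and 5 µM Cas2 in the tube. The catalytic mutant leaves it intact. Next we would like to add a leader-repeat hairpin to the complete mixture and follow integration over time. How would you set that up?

Use the complete mixture, as you propose. My concern with individually purified type V-A proteins would be that Cas1 can turn Cas4 off, in which case Cas4 has to trim the DNA before the integrase is added. Your assays settle this, because trimming continues with Cas1 and Cas2 present, and the mutant shows that Cas4 is responsible.

Keep your working buffer, including its magnesium and reductant, and your present protein concentrations. Combine about 10 nM labelled pre-spacer with 150 nM hairpin, add the three proteins together, and incubate at 30 °C. Withdraw samples at, say, 0, 5, 15, 30 and 60 minutes into EDTA and proteinase K. Denaturing PAGE will separate the trimmed intermediate, half-site products and full-site products.

Alongside, run a reaction lacking Cas4 and another with a pre-trimmed substrate and only Cas1 and Cas2. If full-site product is weak, try raising Cas2 towards 10 µM. Your time course will reflect trimming and integration together, and any claim about PAM removal or orientation will need junction sequences.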